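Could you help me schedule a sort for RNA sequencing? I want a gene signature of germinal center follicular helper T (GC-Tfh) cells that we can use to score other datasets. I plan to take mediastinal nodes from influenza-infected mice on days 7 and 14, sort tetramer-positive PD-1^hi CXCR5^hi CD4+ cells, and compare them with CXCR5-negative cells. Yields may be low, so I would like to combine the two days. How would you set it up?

Keep the days apart. Cells enter that gate before germinal centers form, with intermediate Bcl6 that is far below the gate's mature level. Pooling would blend an earlier stage into your signature, and every dataset you scored would inherit the error.

Findings on this vary among labs, so run a pilot on both days. Fix an aliquot for Bcl6 antibody staining, and match the gates and cytometer settings across runs. Record mean fluorescence intensities in naive, intermediate-gate and high-gate cells, then calculate (high − naive) / (intermediate − naive). A value around 1 means your sort gate has only intermediate Bcl6. Compare the raw intensities as well, because the denominator may move. Count GC B cells, and image nodes from companion mice for GL7+ IgD-negative patches.

Build the signature from day 14, when ordinary gating captures the Bcl6-highest cells, and add mice there if you need more material. Admit day 7 samples only if GCs are present and Bcl6 is comparable to day 14. Otherwise, sequence them as their own early group.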